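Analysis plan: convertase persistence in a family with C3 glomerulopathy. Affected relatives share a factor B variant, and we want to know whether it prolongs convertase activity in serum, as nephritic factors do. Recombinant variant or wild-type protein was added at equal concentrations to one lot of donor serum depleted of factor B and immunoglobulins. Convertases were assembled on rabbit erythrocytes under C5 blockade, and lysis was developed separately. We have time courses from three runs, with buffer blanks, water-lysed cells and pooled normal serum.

The usual analysis compares late lysis with a control in properdin-containing serum, and its flaw is that it misses nephritic factors that stabilize the convertase only without properdin. When a patient's antibodies are being tested, a negative result therefore calls for a second time course with properdin blocked.

Here the serum was depleted of immunoglobulins and the added protein is recombinant. There is no patient antibody for properdin to mask, so the usual analysis answers the question. We will proceed as follows.

1. We will convert absorbance to percent lysis as 100 × (sample − blank)/(water-lysed cells − blank), using controls from the same run.
2. We will check that pooled normal serum and the wild-type reconstitution both produce a clear peak followed by a return to background. If the wild-type reconstitution fails, the run cannot be interpreted and will be repeated.
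3. We will choose two scoring times at which wild-type lysis has returned to background. These are likely to be around 30 and 40 minutes, but the control curve will decide, because depletion and reconstitution can shift the kinetics.
4. Within each run, we will divide the variant's mean lysis at those times by the wild-type mean. We will show the underlying percentages too, since a small denominator makes a ratio noisy.
5. We will plot the complete curves to distinguish persistent activity from a peak that merely arrives late.
6. We will report all three ratios and their spread, treating the run as the unit of replication.

If variant lysis consistently persists after wild-type lysis has subsided, we will conclude that the variant prolongs convertase activity in this serum. If the curves decline together, we will report that no prolongation was detected under these conditions.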